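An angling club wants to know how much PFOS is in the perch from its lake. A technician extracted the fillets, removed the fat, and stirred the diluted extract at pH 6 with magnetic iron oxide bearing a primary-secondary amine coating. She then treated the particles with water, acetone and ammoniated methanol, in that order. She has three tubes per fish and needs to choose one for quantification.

Acetone alone strips long-chain PFAS from these particles in roughly 30 seconds. Suppose an amount B remains bound after the water, and acetone removes a proportion f. The acetone then holds fB, leaving at most (1 − f)B for the ammonia. Choosing the basic tube assumes that f is near zero, as on weak anion-exchange cartridges. Here f is probably large, so submit the acetone in fluoropolymer-free packaging.

This reasoning extends limited milk evidence to fish. Confirm it by measuring every fraction from spiked fillet and blanks, introducing labelled standards only after elution.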